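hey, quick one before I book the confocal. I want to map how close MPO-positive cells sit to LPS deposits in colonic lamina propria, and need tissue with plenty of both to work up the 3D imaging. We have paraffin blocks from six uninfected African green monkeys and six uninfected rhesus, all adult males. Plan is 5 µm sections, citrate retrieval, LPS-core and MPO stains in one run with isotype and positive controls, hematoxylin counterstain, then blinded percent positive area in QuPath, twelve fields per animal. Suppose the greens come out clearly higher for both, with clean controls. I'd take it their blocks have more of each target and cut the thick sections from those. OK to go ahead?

What we need from this screen is tissue that gives enough of both signals to develop the imaging, so let's judge the risks against that purpose. Colon can produce misleading colour through endogenous peroxidase, pigmented macrophages or nonspecific antibody binding. Those should also appear in the isotype sections, so clean controls make them unlikely explanations. Staining everything together removes most concern about differences between runs.

Next, we are comparing species. The MPO antibody might recognize one species better, or the two sets of blocks might have different fixation histories. Either could raise positive area without more target being present. However, LPS core is bacterial, so host sequence differences would not explain both stains rising. Better antigen preservation could, but better-preserved blocks are the ones we would want anyway. These alternatives would matter for a claim that greens have leakier or more inflamed colons, and choosing work-up material doesn't require that claim.

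We might also expect uninfected animals to have little LPS in the lamina propria, with most of it in the lumen. But we will have the stained sections in hand, showing where the deposits lie, before cutting anything thick. Similarly, percent MPO area is not a cell count, yet it is a reasonable guide to where positive cells are plentiful. Antibody penetration and autofluorescence may be troublesome in thick paraffin sections, but solving those problems is what the work-up is for, and neither gives us a reason to prefer weaker-staining blocks.

I would go ahead as planned and cut the thick sections from the green monkey blocks. I am fairly confident that this result would identify the material with more detectable MPO and LPS, and the remaining uncertainty about why it stains more strongly poses little risk to that choice.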